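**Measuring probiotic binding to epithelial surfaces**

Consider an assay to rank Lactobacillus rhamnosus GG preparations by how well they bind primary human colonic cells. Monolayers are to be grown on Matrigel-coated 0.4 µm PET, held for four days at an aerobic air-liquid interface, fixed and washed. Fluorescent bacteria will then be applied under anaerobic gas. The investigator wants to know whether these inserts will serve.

Binding counts arise when labeled bacteria remain on the epithelium after rinsing, so they depend on the sheet staying in place. Living colonic monolayers on this membrane are vulnerable at a static anaerobic air-liquid interface, where a day with this probiotic leaves most cells dead or detached. Such cultures need 8 µm PET bearing anchored, dried collagen I.

Here, however, fixation comes first. The cells live only through bacteria-free aerobic culture, which 0.4 µm PET supports well. Keep the usual inserts, add the bacteria, rinse, and count those bound per unit area.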